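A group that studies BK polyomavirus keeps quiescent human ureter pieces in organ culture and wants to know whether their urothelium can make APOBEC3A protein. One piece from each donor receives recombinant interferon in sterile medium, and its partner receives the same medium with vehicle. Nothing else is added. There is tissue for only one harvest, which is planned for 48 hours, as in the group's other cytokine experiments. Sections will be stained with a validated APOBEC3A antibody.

The harvest time follows from the events that must precede staining:

Time to signal = time for the stimulus to arise + time for protein to accumulate.

In BK-infected, differentiated urothelium, the first term is long. Viral proteins appear well before the cytopathic stage, when infected cells are extruded and interferon signalling is thought to induce APOBEC3A nearby. That delay is why infected tissue is fixed at about day 21.

Here the interferon is supplied in the medium, so the first term is essentially zero. Only signalling, transcription and translation remain, and interferon-responsive proteins generally accumulate over hours to a couple of days. The routine 48-hour harvest is therefore reasonable.

Fix treated and vehicle pieces together as planned. Stain them in one batch with a positive control, image at identical settings, and calculate treated minus vehicle epithelial intensity for each donor. Sample across the whole lining, since there are no infected foci to seek. If APOBEC3A is unchanged, stain for an established interferon-responsive protein such as MX1 to check that the treatment worked.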